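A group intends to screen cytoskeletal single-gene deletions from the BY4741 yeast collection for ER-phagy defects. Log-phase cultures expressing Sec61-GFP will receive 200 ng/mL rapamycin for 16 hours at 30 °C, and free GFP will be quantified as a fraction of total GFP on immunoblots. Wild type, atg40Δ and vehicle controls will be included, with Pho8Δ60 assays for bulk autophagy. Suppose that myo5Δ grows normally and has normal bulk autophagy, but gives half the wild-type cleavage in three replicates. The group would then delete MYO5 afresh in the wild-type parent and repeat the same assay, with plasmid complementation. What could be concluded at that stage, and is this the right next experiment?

Free GFP accumulates when Sec61-GFP reaches the vacuole and the resistant fluorescent protein survives proteolysis. Expressing it as a fraction of total GFP largely allows for differences in loading and expression, while the vehicle and atg40Δ controls show how much cleavage is induced and how much depends on that ER-phagy receptor.

Could a halving reflect something more general? Normal growth argues against a broadly sick strain. Normal Pho8Δ60 activation is more informative, because it requires a response to the inducing treatment, autophagosome delivery and vacuolar protease activity. Poor rapamycin sensitivity or a gross vacuolar defect is therefore unlikely. The paralogue Myo3 might compensate in part, but that would tend to shrink the phenotype, not create it.

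What remains uncertain is whether MYO5 is responsible. Collection strains can carry secondary mutations or aneuploidy, and three replicates of one strain would faithfully reproduce either. A fresh deletion in the parent tests that possibility. The replacement cassette could also disturb a neighbouring gene in both strains, but rescue by plasmid-borne MYO5 would distinguish that from loss of the protein. The proposed experiment thus addresses both main genetic doubts.

Is repeating the same assay a weakness? Not for this question, since the aim is to assign an observed phenotype to a gene. Microscopy or a second reporter could later help define which ER is affected and at what step, but would not establish that the deletion is the cause.

At the screening stage, the group could say that the collection strain has reduced rapamycin-induced Sec61-GFP processing without a detectable bulk autophagy defect. If the fresh deletion reproduces this and the plasmid restores cleavage, it could conclude that Myo5 is needed for efficient ER-phagy as measured by this reporter. That would not show direct action at the ER, since an indirect effect through endocytosis or cortical actin would remain possible. Failure to reproduce would point to the collection background, and failure to rescue would leave the assignment open. This is the right next experiment, and the group should run it as planned.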